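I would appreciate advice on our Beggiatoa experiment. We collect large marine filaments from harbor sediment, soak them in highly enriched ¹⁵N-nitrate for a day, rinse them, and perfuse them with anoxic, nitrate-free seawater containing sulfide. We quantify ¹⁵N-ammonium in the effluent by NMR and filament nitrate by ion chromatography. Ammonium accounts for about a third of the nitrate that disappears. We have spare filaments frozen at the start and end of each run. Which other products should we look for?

Look first for unlabeled ammonium. Your filaments came with vacuoles already holding harbor nitrate, which soaking and rinsing need not replace. Chromatography registers the loss of both isotopes, whereas you quantified only ¹⁵N-ammonium. A store that was one third labeled could explain your entire result.

Take at least three starting samples per batch and break them open by repeated freezing and thawing. Measure total nitrate, allowing for carried-over rinse water. In the same extracts, remove nitrite, reduce nitrate with cadmium, convert the resulting nitrite to N₂ with sulfamic acid, and have its ¹⁵N determined by isotope ratio mass spectrometry. The labeled share of the nitrate is f.

Now sum concentration times volume over your effluent fractions to obtain the excess ¹⁵N-ammonium released. Divide by (f × filament nitrate lost), including the uncertainty in f. Use the final filaments to check that f held steady, and make sure that recovery is not significantly over 100%.

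If a deficit survives, measure nitrite and N₂ and correct them identically. Field filaments carry other bacteria, so those sinks could be real.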